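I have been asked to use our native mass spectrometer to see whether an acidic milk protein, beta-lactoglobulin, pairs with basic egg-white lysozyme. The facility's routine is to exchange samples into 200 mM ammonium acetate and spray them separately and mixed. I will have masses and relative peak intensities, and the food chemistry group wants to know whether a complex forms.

Ammonium acetate is still salt, so our routine could hide charge-driven binding. Adenovirus C5 hexon and human lactoferrin are mostly complexed at about 6 mM, but show little complex at 20 mM. My pair may differ, so I'll compare about 6 mM with 200 mM, exchanging both stocks thoroughly, checking for aggregation and spraying each alone. I'll look for the combined mass, never just a lost signal. Low-salt attraction could be nonspecific and needn't persist in food. I won't report a negative until I've tried the nearly salt-free sample.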